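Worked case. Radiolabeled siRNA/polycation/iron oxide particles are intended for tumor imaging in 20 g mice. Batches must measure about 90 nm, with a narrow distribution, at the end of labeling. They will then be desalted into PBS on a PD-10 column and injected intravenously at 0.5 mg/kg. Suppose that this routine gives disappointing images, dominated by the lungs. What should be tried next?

Poor initial assembly is the natural suspect, but the size requirement excludes it. One operation, however, lies between that measurement and the animal. Purification exposes a charge-stabilized colloid to new surfaces and a new ionic environment, either of which may bring its particles together.

In this system, desalting can itself create micron-scale aggregates, probably through the combination of resin and PBS. These could lodge in lung capillaries, prompting a needless redesign of a sound particle.

Repeat the preparation with nonradioactive metal, measuring size before and after the column. Then pass the pool through a sterile 0.22 µm PVDF membrane and look for a single population with a polydispersity index under about 0.3. Expect to retain roughly four-fifths. If aggregates were responsible, filtered batches should give less lung signal. Calculate their dose only after assaying the filtrate: at a supposed 0.1 mg/mL, each mouse needs 0.5 mg/kg × 0.020 kg ÷ 0.1 mg/mL, or 0.10 mL.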